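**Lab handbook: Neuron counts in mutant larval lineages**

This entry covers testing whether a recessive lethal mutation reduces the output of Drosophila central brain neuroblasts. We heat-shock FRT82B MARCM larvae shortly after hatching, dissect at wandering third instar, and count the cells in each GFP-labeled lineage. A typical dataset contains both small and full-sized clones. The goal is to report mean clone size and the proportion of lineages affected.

1. **Set aside one channel for genotype.** This step matters most. These neuroblasts can heritably switch off an intact tub-GAL80, producing green lineages that are still heterozygous. Stain for the gene product, or use a GAL4-independent marker distal to the FRT on the GAL80 arm. Real clones lose that marker even when the protein perdures. Brightness, shape, another UAS reporter, and missing GAL80 RNA cannot separate the two kinds.

2. **Build the cross with a single GAL4 copy.** Two copies increase background. A second GAL80 helps without necessarily eliminating it, and both must sit distal to the FRT on one arm so that they are lost together.

3. **Leave some siblings unshocked.** Record their neuroblast clones per lobe, zeros included, as b, and the induced value as m. The false fraction is f ≈ b/m. It can be around a fifth, but that figure transfers poorly between insertions. If possible, also shock larvae lacking FLP, because leaky FLP makes real recombinants.

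4. **Match controls for insertion, age, food, temperature, and genetic background.** Rich food and brat tumors can increase false labeling, some chromatin mutations reduce it even as heterozygotes, and temperature acts differently on different insertions.

5. **Call genotypes blind to cell counts.** Analyze confirmed mutants and state how many clones failed. Discarding clones because they are full-sized would manufacture a phenotype.

6. **Add a sensitivity analysis when genotyping is impossible.** False clones pull results toward the control, so show (observed − f × control)/(1 − f) beside the raw mean or frequency, bootstrapping over brains. This assumes normal heterozygotes and a background unaffected by induction.

7. **Compare the full-sized fraction with f.** Similar values are consistent with complete penetrance, so do this before proposing redundancy or perdurance. Use central brain controls, since discs, optic lobes, nerve cords, and gonads show much less background or none.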